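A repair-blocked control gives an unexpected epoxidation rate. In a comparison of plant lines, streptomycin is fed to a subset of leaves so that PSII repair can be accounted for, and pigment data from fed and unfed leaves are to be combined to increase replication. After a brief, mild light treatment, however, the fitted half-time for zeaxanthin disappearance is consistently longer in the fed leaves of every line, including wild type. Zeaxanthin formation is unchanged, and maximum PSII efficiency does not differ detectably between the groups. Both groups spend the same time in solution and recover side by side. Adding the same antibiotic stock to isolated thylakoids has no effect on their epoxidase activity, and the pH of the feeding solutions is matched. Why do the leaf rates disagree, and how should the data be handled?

Most likely streptomycin is slowing epoxidation indirectly, so the fed leaves are a separate treatment and should not be pooled with the unfed ones. It can do this even after light too mild to separate the groups in Fv/Fm, so neither matching Fv/Fm nor the epoxidase being nuclear encoded shows that the xanthophyll cycle is unaffected. The thylakoid test argues only against direct, rapid inhibition of the epoxidase, since it supplies its own cofactors and lacks normal stromal metabolism.

The mechanism is uncertain. The epoxidase may be turned down in response to blocked PSII repair itself, before fluorescence shows any extra damage. However, blocking repair means blocking chloroplast translation generally, and the drug could also alter NADPH supply or keep the lumen acidic enough for de-epoxidation to continue during recovery. The enzyme can be degraded along with the PSII protein D1 under severe light stress in the cold, but do not assume that after your mild treatment.

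Use the unfed leaves to compare epoxidation between lines, and report the fed leaves separately. You can still analyse everything in one model of log half-time, with line, streptomycin and their interaction as fixed effects and plant and experiment as random effects. Check that the plateau is well defined, since extra retained zeaxanthin can masquerade as a slower rate. Avoid a blanket correction factor, and gain replication from more unfed plants. Any NPQ relaxation measured in fed leaves also needs caution, because lingering zeaxanthin can be mistaken for photodamage.

Next, I would compare wild type given mock solution, two or three streptomycin doses, and lincomycin at about 1 to 3 mM, including a sulfate-matched control if you use streptomycin sulfate. Sample at 0, 15, 30, 60, 120 and 240 minutes at 10 to 20 µmol photons m⁻² s⁻¹, and confirm in a separate high light test that each drug blocks repair. If both slow epoxidation, translation is implicated. If only streptomycin does, switch to lincomycin. To go further, assay the epoxidase in thylakoids isolated from fed leaves, where lower activity would suggest a lasting change to the enzyme and normal activity would point to conditions inside the leaf. To test for degradation, immunoblot it alongside D1 in total leaf extracts, because much of the epoxidase can be stromal.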